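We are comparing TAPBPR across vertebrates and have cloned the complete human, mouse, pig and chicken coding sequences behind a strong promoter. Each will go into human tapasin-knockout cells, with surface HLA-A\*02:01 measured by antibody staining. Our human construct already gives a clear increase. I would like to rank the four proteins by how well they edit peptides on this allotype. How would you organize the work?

Compare the luminal domains on a shared anchor that reaches the plasma membrane. Native human TAPBPR resides largely in the ER and Golgi, and it restores surface HLA-A\*02:01 even when the TN6 mutations abolish its binding to folded MHC-I. The likely reason is more permissive recognition of partly folded molecules. A ranking of complete proteins could therefore reflect chaperoning and tell you little about editing.

1. **Build the fusions.** Join each species' luminal domain to the HLA-G transmembrane domain, removing its own membrane segment and tail. A common extracellular tag will make expression comparable.
2. **Pilot the human proteins.** Transfect empty vector, native wild type, native TN6, fused wild type and fused TN6.
3. **Score the pilot.** For each anchor, divide TN6 fluorescence minus vector fluorescence by wild-type fluorescence minus vector fluorescence. Both wild types should rescue. Native TN6 should score high, and fused TN6 should be close to zero. Persistent rescue by fused TN6 rules out an editing interpretation. This pattern is known from overexpression in a single line, so do not skip the check.
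4. **Compare the species.** Apply the same formula to each fusion, with the human wild-type fusion as the reference.
5. **Locate the protein.** Stain intact and permeabilized cells for surface and total TAPBPR. Be careful with negatives: chicken TAPBPR can catalyze exchange as a purified ectodomain yet fail to rescue as a fusion, possibly because abundant intracellular protein traps MHC-I.
6. **Measure exchange directly.** Purify all four ectodomains, including any that failed in cells. Follow fluorescent peptide loading by polarization, starting from HLA-A\*02:01 with a moderately stable placeholder that exchanges little unaided.
7. **Make the final ranking.** Fit a single exponential at each TAPBPR concentration, plot apparent rate against concentration, and compare slopes.

Repeat the controls if you add allotypes. Even the human wild-type fusion does not rescue HLA-A\*01:01.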